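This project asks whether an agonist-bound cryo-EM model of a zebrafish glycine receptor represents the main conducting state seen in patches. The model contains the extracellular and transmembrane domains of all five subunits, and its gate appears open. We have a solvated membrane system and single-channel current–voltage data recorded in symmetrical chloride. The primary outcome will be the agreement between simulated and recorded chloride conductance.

Currents will be computed from relaxed snapshots. An open gate does not guarantee open extracellular entrances, and fixing the deposited backbone could preserve narrow lateral fenestrations, creating false rectification. Because chloride entry is outward current, we would expect any shortage of extracellular supply to show at positive voltage.

1. We will hold the backbone at 5 kcal/mol/Å² for 5 ns, taper the restraint over 20 ns, and continue freely for 25 ns.
2. Four replicates will each run for 1 µs with no backbone restraints or field. Distance restraints of 0.25 kcal/mol/Å² will keep the agonist bound. This stage has first call on computing time, because relaxation can take over half a microsecond.
3. We will monitor each domain's RMSD, pore hydration, and the pore, apical and fenestration radii, excluding frames that precede their plateaus.
4. At least two later frames with hydrated pores and representative fenestrations will be chosen before any current is calculated.
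5. Each backbone will be restrained to its chosen frame at 5 kcal/mol/Å² to prevent distortion by the field. The deposited model will be run identically as a control.
6. We will apply 0, ±100 and ±250 mV through E = V/Lz, where Lz is box height. Each condition will receive at least three 150 ns runs, lengthened if crossings are rare.
7. Current will be net charge transferred per unit time. Both the inward and outward slopes, and their ratio, will be compared with the recordings.

Unexpected rectification will prompt a count of lateral and apical passages and a transmembrane-only simulation, used solely for diagnosis because it inflates conductance. Collapsed frames will be rejected. If none stay open, we will restrain only the pore during relaxation, an untested fallback.

We anticipate partial agreement. The remedy has not been established for anion channels, so its benefit will be judged against the control.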